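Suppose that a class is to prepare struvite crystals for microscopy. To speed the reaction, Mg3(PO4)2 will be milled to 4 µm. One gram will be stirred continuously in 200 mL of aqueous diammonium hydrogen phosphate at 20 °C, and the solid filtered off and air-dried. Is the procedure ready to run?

Milling is being used to force a reaction, and a step forced too hard can divert material into another product. Excess reducing agent, for instance, probably opens an antibody fragment's internal disulfide, so that it picks up several lipid anchors instead of one.

Fine Mg3(PO4)2 does misbehave in water-free glycerol pastes. These must draw water inward, and fines probably obstruct it with narrow pores and a hardened skin. The monohydrate dittmarite then displaces the hexahydrate struvite, which is why such pastes call for mostly coarse powder.

That obstruction requires a packed body with its water outside. Here each grain is suspended in abundant water, and there is no paste interior to seal off. The procedure is ready: mill to 4 µm, stir, filter and air-dry.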